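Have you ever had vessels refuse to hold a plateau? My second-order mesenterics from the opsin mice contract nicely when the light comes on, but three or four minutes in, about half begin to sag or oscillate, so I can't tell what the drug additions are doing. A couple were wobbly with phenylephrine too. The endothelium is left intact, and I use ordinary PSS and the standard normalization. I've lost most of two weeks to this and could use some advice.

This sounds most like vasomotion, which is common in intact small mesenterics and would explain the phenylephrine wobble too. I'd first try 100 µM L-NAME for 30 minutes in one ring and denude its neighbor.

1. Endothelial feedback is likeliest. L-NAME may fix the sag, but oscillations can persist through endothelial hyperpolarization, so denuding is the cleaner test. Rub the lumen gently with a hair, then confirm that acetylcholine relaxation is gone and KCl force is preserved. Alternatively, add 1 µM TRAM-34 and 100 nM apamin to the L-NAME.
2. ChR2 desensitization may contribute, especially if a ring fades smoothly under light but holds with an agonist. Try lower intensity or pulses, starting around 20 ms at 10 Hz, with five minutes of darkness between runs.
3. Bath conditions or tissue damage are more likely if repeated KCl responses decline too. Check for 37°C and pH 7.4 in the chamber, prewarm your solutions and avoid stretching during mounting.

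If you need functioning endothelium, or the plateau still wanders, switch to 20 to 30 second light exposures every three minutes. Get three matching responses, then compare peaks after equilibrating each drug concentration, alongside a vehicle time control. Your vessels already behave well for that long, so this may be the fastest route to usable data.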